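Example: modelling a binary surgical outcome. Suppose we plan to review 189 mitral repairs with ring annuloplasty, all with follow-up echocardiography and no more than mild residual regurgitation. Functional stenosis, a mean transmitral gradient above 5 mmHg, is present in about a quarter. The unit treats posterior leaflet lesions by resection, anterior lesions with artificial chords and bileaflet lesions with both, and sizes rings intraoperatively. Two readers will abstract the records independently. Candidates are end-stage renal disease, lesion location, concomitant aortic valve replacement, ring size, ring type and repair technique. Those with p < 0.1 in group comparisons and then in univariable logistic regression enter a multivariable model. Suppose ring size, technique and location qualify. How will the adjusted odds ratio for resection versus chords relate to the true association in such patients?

Logistic regression estimates each adjusted effect from variation in that predictor while the others are held fixed. To separate technique from lesion location, it needs patients with the same lesion who received different repairs. This unit has none: posterior always means resection, anterior means chords, and bileaflet means both. The two variables are perfectly collinear, and both pass screening because they carry identical information.

The adjusted odds ratio for resection versus chords therefore cannot be estimated. Software will report an error or drop the redundant terms. If it drops location, the odds ratio printed for technique will really compare posterior lesions treated by resection with anterior lesions treated by chords, adjusted for ring size. That could exceed, understate or reverse the association with technique itself. More patients under the same policy would not help.

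We should fit one combined lesion and repair variable alongside ring size, and report it as such. Isolating technique requires data in which comparable lesions, such as posterior prolapse, are repaired both ways.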